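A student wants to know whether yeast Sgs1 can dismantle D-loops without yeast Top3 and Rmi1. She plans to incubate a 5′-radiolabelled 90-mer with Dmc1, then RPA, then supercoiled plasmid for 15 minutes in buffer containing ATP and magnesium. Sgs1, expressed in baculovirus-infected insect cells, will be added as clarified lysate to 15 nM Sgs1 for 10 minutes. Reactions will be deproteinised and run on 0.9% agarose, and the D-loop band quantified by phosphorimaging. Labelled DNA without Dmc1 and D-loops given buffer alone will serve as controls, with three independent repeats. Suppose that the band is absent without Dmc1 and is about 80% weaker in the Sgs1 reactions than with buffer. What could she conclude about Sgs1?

The signal is a terminal phosphate on a 90-mer that remains paired with a plasmid after deproteinisation. For it to be counted, the label must stay attached, the oligonucleotide must survive, and the plasmid must retain the supercoiling that stabilises a short D-loop. The control without Dmc1 shows that the band is a Dmc1 product. But Sgs1 is then added as clarified lysate, so the comparison with buffer tests all the soluble contents of infected insect cells together.

Those contents offer several routes to a weaker band. Host and baculovirus nucleases can degrade the 90-mer in this magnesium buffer, and phosphatases can remove its label. A single plasmid nick, or relaxation by a topoisomerase, can also let the intact 90-mer dissociate, which would look just like unwinding. Sgs1 is probably a small fraction of the lysate protein, so these activities could plausibly account for the entire 80% loss in ten minutes.

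The lysate also supplies other helicases and the insect counterparts of Top3 and Rmi1. Whether these partners would cooperate with yeast Sgs1 is uncertain, but omitting the yeast proteins does not establish that Sgs1 acted alone.

She could conclude only that the lysate reduces the D-loop signal, and could not attribute that to Sgs1. She should purify Sgs1 and compare it with an identically prepared helicase-dead version, such as K706A, checking that label lost from the D-loop reappears as full-length free 90-mer and that the plasmid stays supercoiled. Matched lysates containing the mutant or no Sgs1 would be a useful interim test of Sgs1 dependence, but showing that it needs no partners requires the purified protein.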